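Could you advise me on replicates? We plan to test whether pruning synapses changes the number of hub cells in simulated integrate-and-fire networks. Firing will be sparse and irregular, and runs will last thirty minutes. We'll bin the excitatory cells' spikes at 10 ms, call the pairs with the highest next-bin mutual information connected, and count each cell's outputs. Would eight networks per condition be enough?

That depends on what your counts contain. You are reading a score as evidence of one property, although another can raise it too. Whenever that happens, cases rich in the second property get credit for the first, and replication only makes the error more confident. In brain imaging, an MRI change that tracks the spread of nerve fibres can be given the wrong explanation, because regions with more spread also have less myelin, which affects the signal.

Your second contributor is silence. Mutual information rises when a spike predicts that another cell will stay quiet. In simulations, many top pairs can be anticorrelated even among excitatory cells, and most of those are unconnected. An apparent hub might simply fire while others rest.

So split the tail by sign before choosing a sample size. In a pilot, keep only pairs whose target fires in the next bin more often than chance predicts, and report the fraction discarded. This can yield several times more connections at the same precision. If your timing is precise and delays vary, real synapses can look negative, so first scan lags in roughly 1 ms bins and take the sign at each cross-correlation peak, checking this untested combination against your known wiring. Then set the number of networks from the variation in the corrected hub counts.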